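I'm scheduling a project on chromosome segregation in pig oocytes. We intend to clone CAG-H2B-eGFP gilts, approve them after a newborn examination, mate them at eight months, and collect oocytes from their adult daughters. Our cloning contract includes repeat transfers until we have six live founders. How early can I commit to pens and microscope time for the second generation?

Poor cloning efficiency would normally threaten your founder numbers, but the contract covers that.

What your calendar assumes is that health at birth predicts health at breeding, despite continuous heavy production of a modified working protein. Any injury that builds gradually escapes so early an inspection. With a histone fusion as that protein, you could book facilities for daughters that are never conceived.

Pigs with this construct can pass cell and newborn checks and then need euthanasia for neurodegeneration at three to five months, before your mating date. The cause is probably overexpression, and offspring can be affected too.

Change the construct before fixing dates. Make heterozygous founders with promoterless IRES-H2B-eGFP in the ACTB 3′ untranslated region, leaving actin intact. Expect healthy breeders and about half the brightness, sufficient for live chromosome imaging, though you should confirm the signal in oocytes. Mate to wild-type boars and budget for half the daughters being carriers. Keep the large bookings provisional until founders and their first offspring are walking normally well beyond five months.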